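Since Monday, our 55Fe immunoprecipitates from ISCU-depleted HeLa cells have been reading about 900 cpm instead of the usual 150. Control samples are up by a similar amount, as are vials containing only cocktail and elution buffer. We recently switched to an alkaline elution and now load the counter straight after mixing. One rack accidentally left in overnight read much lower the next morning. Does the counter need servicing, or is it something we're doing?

This is almost certainly chemiluminescence from the alkaline elution, and the counter is unlikely to need servicing. Alkali reacts with scintillation cocktail to produce light that fades over hours, and those single photons register in the same low-energy region as 55Fe. That explains the raised blanks, the similar increase in every sample and the lower overnight reading.

To confirm it, prepare three vials containing cocktail alone, cocktail with alkaline buffer, and cocktail with neutralized buffer. Count them immediately, after an hour and the next morning. Only the alkaline vial should start high and then fall substantially. If your counter has a luminescence monitor, that should flag it too.

The fix is to neutralize the eluate before adding cocktail. Use acetic acid or dilute HCl, working out the volume on spare buffer with pH paper and aiming for pH 6 to 7. Avoid a large excess, since 55Fe is easily quenched. Mix until clear, leave the vials in the dark for at least an hour or two, and start counting once the blank is back to its usual level. Putting a buffer blank at both ends of the run will show whether anything is still decaying.

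If the blanks remain slow to settle, leave the vials overnight, use a cocktail designed for alkaline samples, or return to your previous elution. I wouldn't narrow the window to exclude the luminescence, because you would lose much of the 55Fe signal too. Call for service only if the sealed background or reference standards also read out of range.

This week's samples are probably recoverable if you kept the vials. Store them in the dark and recount them with their blanks until two readings agree, as decay is negligible with a half-life of 2.7 years. Don't just subtract 750 cpm from the original readings, because the luminescence varies with time since mixing. Before pooling old and new data, compare counting efficiency by spiking equal 55Fe into each buffer.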